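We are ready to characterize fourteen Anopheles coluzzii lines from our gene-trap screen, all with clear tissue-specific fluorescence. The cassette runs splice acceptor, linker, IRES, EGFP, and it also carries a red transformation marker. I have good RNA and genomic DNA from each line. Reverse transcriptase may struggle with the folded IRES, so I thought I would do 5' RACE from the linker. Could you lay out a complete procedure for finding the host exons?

Priming in the linker is the customary way to avoid a structured IRES, but it assumes that the mature RNA contains the linker. If splicing selects a cryptic acceptor just before EGFP, your primer sites disappear although the mosquitoes still glow. You get blank lanes, or a minority product that falsely reassures you. Consensus scores cannot reliably tell you which acceptor wins.

1. Put all three antisense primers within the EGFP coding sequence. This is the decision that matters most. Start at 200–300 bases from the start codon for reverse transcription, 120–180 for outer PCR and 50–100 for inner PCR. Avoid any stretch shared with the red marker.
2. Make cDNA from each line, add your kit's anchor and run the nested reactions.
3. Sequence the products, including those too short to fit your map. Loss of the linker and IRES would produce exactly such bands.
4. Begin in EGFP and read upstream to where the sequence leaves the cassette. That is your candidate junction.
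5. Remove the anchor and all retained cassette bases, then map the host portion. Allow for unannotated untranslated exons, even tens of kilobases ahead of the coding region.
6. Check that the junction follows an AG in the cassette and matches a host splice donor.
7. Use flanking PCR on your genomic DNA to confirm a downstream insertion in the correct orientation.
8. Compare acceptors across independent lines. If you later sequence the RNA, inspect cassette coverage too, but trust junction reads more, since structure may lower IRES coverage.
9. Wherever the IRES is missing, examine the host reading frame, because translation may now depend on it.

This RACE design is inferred from sequencing of just one construct in one species. Whether IRES folding causes the switch, or some messages keep a working IRES, is unresolved. If you show that your mature transcripts retain the linker, priming there is reasonable from then on.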